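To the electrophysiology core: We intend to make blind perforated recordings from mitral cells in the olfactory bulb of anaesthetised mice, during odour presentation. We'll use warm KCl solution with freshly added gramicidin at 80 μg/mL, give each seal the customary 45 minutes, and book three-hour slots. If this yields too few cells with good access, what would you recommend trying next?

Thanks for the outline. Before changing any reagent, we would examine the customary waiting period, since it decides how many chances you get. Low output can reflect few attempts as well as poor odds, particularly when failures are kept going long after successes would have appeared.

Your slot holds at most four unsuccessful seals. If mitral cells open early or not at all, most of the booking would be idle, and you might drop a workable project.

Our reason for suspecting this is superficial cortex in living mice. There your formulation gives usable access within about ten minutes, and patches still over 100 MΩ reportedly never follow. The support is modest, no mechanism is known, and mitral cells may be slower.

Please record series resistance against time for every early seal, at 30–60 second intervals. Should most fail, prepare the solution afresh. Let a handful that exceed 100 MΩ at ten minutes run the full period. If they remain unusable while the successes come early, adopt a ten-minute limit and spend the saved 35 minutes on new cells. If some mature late, set the limit from their timing.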